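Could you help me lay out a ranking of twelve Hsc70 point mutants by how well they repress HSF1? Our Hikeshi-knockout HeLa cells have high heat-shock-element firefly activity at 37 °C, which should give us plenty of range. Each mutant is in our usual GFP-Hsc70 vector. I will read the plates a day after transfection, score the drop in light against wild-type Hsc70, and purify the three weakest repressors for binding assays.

Reclone the panel with a classical nuclear localization signal (NLS) before ranking anything. In your current vector, even wild-type Hsc70 will probably increase the light. Without Hikeshi, the extra protein stays mostly cytoplasmic, away from nuclear HSF1 but beside firefly luciferase, an unstable client whose active life it may extend. A dead mutant could then give the dimmest well and pass for your best repressor.

1. Titrate wild-type NLS-Hsc70 alongside untargeted and export-tagged versions. Proceed once the nuclear version suppresses the reporter with increasing dose, and include restored Hikeshi as an independent rescue.
2. Image every NLS mutant, and compare them at similar nuclear GFP levels.
3. At each dose, divide reporter light by light from parallel wells expressing the same firefly variant constitutively. Rank on that ratio.
4. Before purifying, confirm that your weak mutants lower HSPA1A and DNAJB1 transcripts less than wild-type NLS-Hsc70 does.

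The stabilization explanation is unproven. You can check it by asking whether untargeted Hsc70 preserves more constitutive luciferase activity through two hours in 25 μg/ml cycloheximide.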